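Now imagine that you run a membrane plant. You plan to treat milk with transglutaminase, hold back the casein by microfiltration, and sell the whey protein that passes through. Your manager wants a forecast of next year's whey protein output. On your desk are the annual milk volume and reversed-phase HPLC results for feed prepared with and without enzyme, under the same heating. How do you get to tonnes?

You will want to multiply the HPLC concentration by volume and expected recovery. But you could be selling protein that is already tied up in polymers! Cross-linked products probably emerge under the whey peaks, so those peaks can swell while free whey protein falls. First put both feeds on a non-reducing SDS gel, which sorts by size, and measure the monomer bands against calibrated standards. If they fade, there is loss, however healthy the peaks look. Build your forecast on that monomer concentration, and measure recovery on your own membrane.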